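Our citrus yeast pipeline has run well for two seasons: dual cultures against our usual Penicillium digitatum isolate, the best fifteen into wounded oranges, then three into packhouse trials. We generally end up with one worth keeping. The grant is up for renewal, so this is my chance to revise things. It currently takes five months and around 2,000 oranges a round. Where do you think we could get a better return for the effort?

The best return is probably in replacing the dual cultures with a small screen on fruit. One keeper a round is respectable, but plates favour yeasts that secrete inhibitors, while many good citrus yeasts work by competing for nutrients in wounds. You may be discarding some of your best candidates.

I'd make these changes, in order:

1. Check what the plates are telling you. Put fifteen previously rejected yeasts into oranges alongside five that passed. At ten fruit each plus controls, that costs about 220 oranges and provides preliminary data for the renewal. If the rejects all do badly, keep your present screen.

2. If some rejects do well, screen directly on fruit. Use three oranges per isolate with four wounds each, adding 20 µl of yeast at 10⁸ cells per ml and, two hours later, 10 µl of conidia at 10⁵ per ml. Score after five to seven days at 20 °C, treating the fruit as the replicate. For hundreds of isolates, spore germination in dilute peel extract in microplates is a cheaper first pass.

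3. If you keep the plates, also score regrowth, since a modest inhibitor may kill mycelium that a strong one only stalls. Replate pathogen plugs from cocultures and controls, avoiding spores, which would mask killing. Use two pathogen isolates, as killing can be strain-specific, and a non-antagonistic yeast control, as any neighbour can slow growth. Killers may not protect fruit better, so include both types in your fifteen.

4. Remove unusable candidates early. Identify them by sequencing, and drop clinically associated species and those that grow at 37 °C. Check tolerance of cold storage and your packhouse's waxes and fungicides before spending more fruit.

5. Broaden the challenge for the best five or six. Use several recent P. digitatum isolates, including an imazalil-resistant one, plus P. italicum and sour rot, since a single laboratory isolate can mislead.

6. Pick finalists under harder conditions. Cut the yeast dose tenfold and apply it 12 to 24 hours after the pathogen, because much infection starts at harvest.

Keep the packhouse trials as they are, since they provide your most persuasive evidence. I'd pitch the revision as better candidates for similar effort, as storage trials will still limit how much time you can save.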